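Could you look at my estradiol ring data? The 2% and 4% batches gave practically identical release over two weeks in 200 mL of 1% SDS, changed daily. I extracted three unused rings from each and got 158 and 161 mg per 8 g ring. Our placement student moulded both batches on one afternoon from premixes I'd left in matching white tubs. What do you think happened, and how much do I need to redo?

Both batches are 2%. An 8 g ring should contain 160 mg at 2% and 320 mg at 4%, so the matching release is just what you'd expect.

Most likely, the 2% tub was used twice, which is easily done with matching containers. The other possibility is that both premixes were made at 2%. Weigh or look in the tubs first: if one is down by two batches and the other is untouched, you have your answer. If both were used, check your weighing record and any dilution step on the student's sheet, then assay each tub from the top and bottom, which will also reveal settling.

You only need to remake the 4% batch and repeat its two-week release run. Use the existing premix if it assays correctly after remixing, and otherwise make it fresh. Confirm about 320 mg per ring before starting, and run a few 2% rings alongside to link the experiments. For a matrix ring, expect roughly 1.4 times the release, since it scales with the square root of loading.

Your 2% data stand, and the supposed 4% rings can be relabelled as a second 2% run with the mix-up documented. Next time, label both tubs and lids in different colours and put out one premix at a time.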